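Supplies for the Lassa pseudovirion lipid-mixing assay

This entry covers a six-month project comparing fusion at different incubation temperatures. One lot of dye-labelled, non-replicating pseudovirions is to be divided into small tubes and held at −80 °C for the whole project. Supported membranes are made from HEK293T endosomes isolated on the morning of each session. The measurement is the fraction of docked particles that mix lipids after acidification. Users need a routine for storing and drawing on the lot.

Freezing the lot is correct. The freezer damage that matters in this assay affects endosomes, which afterwards form malformed membranes that allow docking but no fusion. Here the endosomes are isolated on the day, and only the test particles are frozen. Those remain able to fuse and never have to form the planar membrane, so the ordinary routine applies.

1. Mix the lot gently before dispensing it. Every tube should contain the same concentration of particles, so that sessions months apart start from equivalent material.

2. Dispense enough for one session into each screw-cap tube. Single-use portions avoid repeated freezing and thawing.

3. Mark the tubes with the lot number and date, and enter their position in the inventory. This lets any measurement be traced to its source.

4. Store them at −80 °C in an opaque box. The low temperature preserves the particles, and darkness protects the dye.

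5. On the day, prepare the membranes first, then thaw one tube and keep it on ice, shielded from light. Take it out quickly so that the rest of the box stays cold.

6. Mix gently and dilute to a density at which individual spots can be resolved. Overlapping particles make both docking and fusion counts unreliable.

7. Look over the membranes, then run the reference temperature and a neutral-pH control. These routine controls give the day's fusion level and its background.

8. Run the test temperatures with particles from the same tube. Divide fusion events by docked particles for each condition, and compare with that day's reference, since endosome isolations vary.

9. Discard leftover thawed particles by the lab's approved waste route and update the tube count. Leave the unopened tubes at −80 °C and take a new one for each session throughout the six months.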